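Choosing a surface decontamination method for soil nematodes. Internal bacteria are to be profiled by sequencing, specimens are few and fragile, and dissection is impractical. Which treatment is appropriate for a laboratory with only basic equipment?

Use serial sterile washes with a mild detergent, which spares fragile specimens and their internal bacterial DNA.

Pick live, intact worms through five drops of sterile M9 buffer containing 0.01% Triton X-100 or Tween 20, about a minute each, then two without detergent. Working under a dissecting microscope avoids centrifugation losses, and chilled buffer slows feeding and defecation. Transfer straight into lysis buffer, and sequence the final rinse and an extraction blank too.

Washing can leave firmly attached bacteria. If these matter, add 30 to 60 seconds in about 0.1% sodium hypochlorite, followed by three rinses. Test this on spare worms first, because bleach entering the body destroys internal DNA too. Ethanol and antibiotics are poor substitutes, since dead bacteria still get sequenced.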